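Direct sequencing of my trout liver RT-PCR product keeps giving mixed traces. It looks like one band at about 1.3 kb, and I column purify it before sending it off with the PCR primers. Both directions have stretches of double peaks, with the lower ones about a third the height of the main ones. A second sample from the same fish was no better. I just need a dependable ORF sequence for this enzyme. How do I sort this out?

I'd clone the product and sequence individual colonies. You are most likely amplifying two similar transcripts, because salmonids retain many duplicated genes, and the fish may also be heterozygous. These run as one band and survive column purification.

Your existing traces offer the quickest clue. Double peaks at the same positions in both directions indicate paralogues or alleles. Clean sequence that becomes continuously mixed suggests an indel or splice variant, or slippage if it follows a long single base run. Mixing from the very start suggests a second product or leftover primer, for which gel purification and an internal sequencing primer should help.

Reamplify with a proofreading polymerase for about 25 to 28 cycles, allowing generous extension time to limit chimeras between copies. Gel purify, ligate into a blunt cloning vector and sequence 12 to 16 clones from both ends, adding an internal read if the overlap is poor. That should capture the minor version several times.

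Group the sequences and trust those supported by at least three clones, ideally from two independent PCRs. Isolated changes are usually PCR errors. Compare each group with the trout genome to distinguish paralogues from alleles, and report them separately, since a combined consensus may not exist in the fish.

If cloning is troublesome, use paralogue specific UTR primers or nanopore amplicon sequencing with the reads separated by variant.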